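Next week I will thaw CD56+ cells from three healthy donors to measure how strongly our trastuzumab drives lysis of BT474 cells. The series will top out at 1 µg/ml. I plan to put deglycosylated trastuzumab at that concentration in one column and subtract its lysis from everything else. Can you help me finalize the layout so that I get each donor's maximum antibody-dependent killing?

Change the subtraction first. With these effectors and targets, a deglycosylated preparation can still trigger killing. Near 1 µg/ml, its lysis can reach roughly two-fifths of the parent's maximum, with natural killing counted in both. Subtracting that column could therefore remove real activity.

Give each donor wells of effectors and targets with no antibody, and calculate:

Antibody-dependent lysis = lysis with antibody − lysis without antibody.

Rest the thawed cells for 18 hours, then incubate five per target for 2.5–3 hours. Titrate both antibodies within each donor. Duplicate tenfold steps from 0.0001 to 1,000 ng/ml are one workable layout. Add antibody-treated targets without effectors too.

If the deglycosylated lot gives effector-dependent lysis above baseline by more than replicate scatter, call it active and validate another control, such as F(ab')2. Quote its top-dose lysis instead of an EC50 if there is no plateau. Whether such killing reflects many weak Fc-receptor contacts or leftover glycosylated antibody is unsettled.

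Treat the lot as negative only where it matches baseline in all three donors while trastuzumab kills.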